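A hasty reader of a malaria screen, seeing many dormant parasites in liver cells at the top dose, would discard the compound. But damaged parasites are counted until they are removed, and toxic doses possibly disable the host's removal machinery. The compound may work well at lower doses.

It is equally hasty to diagnose iron starvation from a rise in the iron-regulated gene hutA in bacteria lacking efflux pumps. A separate stress pathway drives that rise. These cases share a logic: the perturbation moves the indicator by a path that the interpretation ignores.

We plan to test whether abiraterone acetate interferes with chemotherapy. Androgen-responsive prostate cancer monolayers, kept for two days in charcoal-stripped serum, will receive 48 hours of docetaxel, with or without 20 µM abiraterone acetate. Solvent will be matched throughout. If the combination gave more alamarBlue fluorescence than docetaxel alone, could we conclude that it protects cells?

This comparison relies on a cellular activity staying constant across treatments, and wherever it changes, the indicator drifts from its subject. Abiraterone acetate is the perturbation here, and dye reduction is the overlooked path. Equal numbers of survivors could shine more brightly, suggesting an antagonism that does not exist.

Protection would therefore be unproven. Given alone in these conditions, abiraterone acetate raises fluorescence dose-dependently while DNA and ATP remain flat or fall a little, and cell-free wells give no warning. Whether this persists alongside docetaxel needs checking. Run vehicle, each drug and the combination, measuring fluorescence, DNA and ATP in matched wells. Consider protection only if the combination leaves more DNA or counted cells than docetaxel alone, and confirm it with a cell-death assay.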